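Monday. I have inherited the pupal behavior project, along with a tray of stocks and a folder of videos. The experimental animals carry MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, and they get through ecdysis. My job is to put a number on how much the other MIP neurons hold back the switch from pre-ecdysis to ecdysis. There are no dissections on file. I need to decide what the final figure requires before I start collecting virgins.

My number depends most on protecting the neurons that start ecdysis. Silencing them stretches a wait of roughly ten minutes to over an hour, or prevents the switch. Successful ecdysis only tells me that they still work to some degree.

First, I will list markers by segment. The critical cells are in abdominal neuromeres 1–4 and express CCAP, MIP, allatostatin CC and both bursicon subunits. The CCAP/MIP cells in 8–9 are mapped as lacking bursicon.

Second, I will consider Gal80 lines for all these markers, because what counts is having enough Gal80 for the Gal4 present. This is the big decision. CCAP-Gal80 leaves some MIP-Gal4 activity in 1–4, while Burs-Gal80 and Pburs-Gal80 suppress it. The inherited genotype might therefore understate an acceleration, although that is an inference. I will build MIP-Gal4, UAS-Kir2.1 animals with Pburs-Gal80, the narrower of the two.

Third, I must account for what Pburs misses. The cells in 8–9 should remain silenced. If the figure has to exclude every CCAP neuron, I will try both Gal80s together, an untested pairing that needs its own validation.

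Fourth, I will put each candidate with MIP-Gal4 and UAS-mCD8-GFP, dissect at pupal ecdysis, and stain for GFP and CCAP. In every relevant segment, I want peptide without GFP in the protected cells, and GFP retained in my targets. The preference for bursicon lines comes from qualitative staining in wandering larvae, and my insertions could behave differently. Suppression of CCAP-Gal4 would not settle the matter for my driver.

Fifth, I will time pre-ecdysis onset to ecdysis onset for each Gal80, for no Gal80, and for the parents. If the lines disagree, I will use the images to judge whether leakage or different coverage is responsible. The old videos remain useful for showing an early switch, but I will not base its size on them alone.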